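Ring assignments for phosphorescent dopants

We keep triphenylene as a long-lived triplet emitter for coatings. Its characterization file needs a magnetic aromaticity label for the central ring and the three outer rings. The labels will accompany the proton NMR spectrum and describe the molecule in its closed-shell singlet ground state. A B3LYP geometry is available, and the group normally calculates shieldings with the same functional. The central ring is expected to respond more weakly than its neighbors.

Unrestricted B3LYP tends to exaggerate antiaromaticity in the lowest triplet of small acenes, where a weakly positive ring calls for CASSCF or a comparison with UHF. This file describes a closed-shell ground state, so that problem does not arise, whatever the compound does in a coating. Use the ordinary restricted calculation.

1. Confirm that the stored geometry is a ground-state minimum with no imaginary frequencies. Shieldings depend on bond lengths, so the structure should match the state being described.
2. Lay the molecule in the xy plane. This makes the zz component of each shielding tensor the one perpendicular to the rings.
3. Put a probe at each ring center and another 1 Å above it. The raised probe is less affected by the σ bonds and better reflects the π system.
4. Run restricted B3LYP with gauge-including atomic orbitals and 6-311G(d). These orbitals remove any dependence on the chosen gauge origin. Run benzene at the same level to provide a reference.
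5. Calculate the nucleus-independent chemical shift at each raised probe as NICS(1)zz = −σzz. Benzene should be somewhere near −30 ppm, and the three outer rings should match one another by symmetry. A failure of either check suggests a problem with the axes, signs or probe positions.
6. Label clearly negative rings aromatic, clearly positive rings antiaromatic, and rings within a few ppm of zero nonaromatic. Give the value with the label, so that readers can tell a weak response from a strong one.
7. Compare the isotropic NICS(0) and NICS(1), which should both be small if a ring is nonaromatic. Do not base the central ring's label on NICS(0)zz, because σ contributions can make it positive without any antiaromaticity.
8. File the B3LYP assignments with the spectrum, stating the basis, geometry and electronic state so that others can reproduce them. No second method is needed for this purpose.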